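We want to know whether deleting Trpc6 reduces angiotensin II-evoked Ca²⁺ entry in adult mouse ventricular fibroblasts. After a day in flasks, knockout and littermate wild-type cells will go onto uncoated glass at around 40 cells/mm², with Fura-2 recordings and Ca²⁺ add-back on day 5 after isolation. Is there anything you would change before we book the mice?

Change the seeding. Grown that sparsely, even wild-type cells become myofibroblast-like, with weaker release and no measurable entry, so you could not see a loss in the knockout. Both genotypes need a local density above about 300 cells/mm².

Put 10,000 pre-plated cells in a 10 µL drop, at most about 6 mm wide, on each dry coverslip. Let them attach for 1–2 hours in a humidified incubator before adding medium. Because a density mismatch could imitate a genotype effect, count nuclei and compare equally crowded fields from inside each patch.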